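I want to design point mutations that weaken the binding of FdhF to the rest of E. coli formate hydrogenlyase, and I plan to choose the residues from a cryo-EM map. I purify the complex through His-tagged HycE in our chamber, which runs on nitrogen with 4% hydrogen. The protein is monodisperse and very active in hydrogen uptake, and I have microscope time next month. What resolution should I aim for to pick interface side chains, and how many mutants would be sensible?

Before worrying about resolution, remake the sample in air. Purification under hydrogen preserves hydrogenase activity but loses nearly all FdhF, so your map would probably have no interface from which to choose residues. Grow the cells fermentatively, then work aerobically from lysis through grid freezing. Pool fractions where the 80 kDa band co-elutes with the Hyc subunits, and confirm FdhF by mass spectrometry. Expect partial occupancy, much lower activity and a damaged [NiFe] site. Choose your mutations from the FdhF contacts with HycB and HycF, remembering that they describe the air-exposed complex.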